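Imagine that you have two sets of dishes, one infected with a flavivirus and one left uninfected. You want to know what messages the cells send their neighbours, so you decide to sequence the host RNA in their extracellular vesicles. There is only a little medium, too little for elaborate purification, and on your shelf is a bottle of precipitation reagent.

That reagent brings down virus too, so exploit a difference: virions tolerate heat less well than vesicles do. Clarify every sample, put in RNase A at one unit per millilitre, and only then give it an hour at 56°C. Spin out denatured protein, fifteen cold minutes at 3,000 × g, and precipitate the liquid. Why both treatments? Enzyme alone cannot get inside virions, and heat alone stops infection but leaves some viral RNA. The evidence is narrow, so verify inactivation, viral RNA removal and vesicle survival in your own system.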